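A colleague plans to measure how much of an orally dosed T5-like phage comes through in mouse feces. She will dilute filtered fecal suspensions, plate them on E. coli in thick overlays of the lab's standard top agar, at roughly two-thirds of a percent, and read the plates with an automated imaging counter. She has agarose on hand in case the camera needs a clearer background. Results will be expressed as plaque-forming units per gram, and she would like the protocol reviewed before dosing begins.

The overlay needs changing before anything else. With this kind of phage and host, agar at that strength gives a quarter to a half of the count obtained in 0.3% agar. Shedding would be understated, and samples with little phage could be scored as negative.

The plaques would also be only a quarter to a third as wide, because a concentrated gel slows the phage's diffusion. The lost counts might be plaques below visible size or infections that never succeed, so she cannot rely on a more sensitive camera setting to retrieve them.

The agarose should stay on the shelf. At her planned concentration, its plaques are about as small as those in agar. At 0.2-0.3%, they are at most half as wide as in agar, most likely owing to its firmer gel, and about a third fewer.

I recommend the following procedure.

1. Make the overlay with 3 g of agar per liter of LB, and keep it molten at 47 °C.
2. Add 100 μL of diluted fecal filtrate and 200 μL of host suspension to 10 mL of overlay.
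3. Pour onto a 1.5% agar base, allow 30 minutes at 20 °C for setting, and incubate overnight at 37 °C.
4. Image dilutions with separate plaques, and check a few automated counts by eye.
5. Divide each count by 0.1 mL, multiply by the dilution factor and the total suspension volume in mL, and divide by the grams of feces.

Should the counter need bigger targets, 0.2% agar gives about twice the width with a similar count, although it sets more slowly. That choice must be made at the outset, because the dose and every fecal sample need the same recipe.

I would approve the protocol with 0.3% agar in place of the standard top agar.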